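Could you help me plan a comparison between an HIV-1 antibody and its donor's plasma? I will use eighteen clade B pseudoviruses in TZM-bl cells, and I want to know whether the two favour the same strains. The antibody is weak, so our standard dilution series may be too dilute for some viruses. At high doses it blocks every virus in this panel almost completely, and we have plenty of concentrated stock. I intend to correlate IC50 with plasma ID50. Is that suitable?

Yes, use IC50. It hides an antibody's resemblance to plasma when curves level off below 50% inhibition, because those viruses are called resistant at any dose. That is when scoring at 20% inhibition is needed. Your antibody approaches complete inhibition throughout the panel, so every curve crosses 50% and a wider range will recover any missing value.

Start the series higher, with replicates and an irrelevant antibody at matching concentrations. Then calculate Spearman's correlation between IC50 and reciprocal ID50, and read a strongly negative value as a preference for the same strains.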